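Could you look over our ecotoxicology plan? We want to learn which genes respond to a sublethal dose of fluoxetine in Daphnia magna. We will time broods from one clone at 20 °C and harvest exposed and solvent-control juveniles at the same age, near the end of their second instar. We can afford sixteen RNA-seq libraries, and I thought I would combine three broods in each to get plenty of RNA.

Please don't combine them. Broods of equal age can occupy different molt sub-stages, and if the drug slows development slightly, the normal premolt rise in many genes will read as repression by fluoxetine. Pooling destroys the information needed to untangle this, and extra replicates cannot cancel a consistent delay.

1. Give each brood its own tube and library, with similar numbers of siblings. Rear spares, since matching costs samples. If possible, add a harvest soon after a molt, when a split may be less likely.

2. Measure the premolt markers kkv (chitin synthase 1) and nvd1 (neverland1) in every brood. Reading them from sequencing counts is best. On your budget, assay aliquots by RT-qPCR against stable reference genes, and submit exposed and control broods with matching levels. That shortcut is sensible but untested.

3. Plot the principal components of roughly 500 highly variable genes, shade the points by marker level, and assign sub-stages. Expect low levels after molting, intermediate levels in transition, and high levels in premolt. Support for these sub-stages is limited to one D. pulex clone, so check that both markers track your own clusters.

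4. Cross-tabulate sub-stage and exposure. Make comparisons only where both groups are replicated, and disclose imbalance and exclusions. If nothing splits, exclude nothing.

5. Score phase as the first principal component of the markers' variance-stabilized counts. With several harvest stages, regress the score on stage and use the residuals.

6. For each stage, compare the count models `~ phase + treatment` and `~ phase` with a likelihood-ratio test.

7. Verify that the groups' scores overlap, because otherwise drug and phase cannot be distinguished. Inspect adjusted and unadjusted fold changes, especially for cuticle and protease genes, but leave those genes in.

Adjustment also removes anything the drug does by delaying the molt. If that matters for your assessment, analyze phase as an endpoint too.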